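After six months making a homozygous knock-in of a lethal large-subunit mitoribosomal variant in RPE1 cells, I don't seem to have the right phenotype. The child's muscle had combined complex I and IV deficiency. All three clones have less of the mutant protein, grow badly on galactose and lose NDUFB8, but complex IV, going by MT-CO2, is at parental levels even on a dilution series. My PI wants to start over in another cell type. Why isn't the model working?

Your model probably is working, and I wouldn't start over. A normal MT-CO2 band doesn't establish that complex IV is spared. In fibroblasts with some large-subunit defects, even lethal ones, MT-CO2 can stay normal while nuclear-encoded COX4 and complex IV activity fall. Residual translation may be enough to maintain a long-lived protein, though that explanation is untested. Your three clones, with less mutant protein, poor galactose growth and loss of NDUFB8, are already good evidence of a mitochondrial defect.

First check whether your RPE1 cells are hiding the same deficiency. The dilution series makes the MT-CO2 result convincing, but the muscle diagnosis probably rested on activity. Measure complex I and IV activities relative to citrate synthase, blot for COX4 and MT-CO1, and check assembly by blue native PAGE. Put COX4 on a separate membrane, since it runs near NDUFB8, and normalise to total protein. If both activities are low, you have the child's combined deficiency.

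If activity and several subunits are normal, complex IV really is spared in these cells. Cultured cells often show a milder, narrower deficiency than muscle, even with lethal variants. Complex I has seven mtDNA-encoded subunits and can be the first to suffer.

To test mitochondrial translation itself, label parental cells and all three clones with 35S-methionine for 30 to 60 minutes, using 100 µg/mL emetine to block cytosolic translation. MT-CO2 synthesis may be reduced despite normal steady-state levels. A mild defect can escape a short pulse, so also blot for a few large and small subunit proteins and, ideally, run a sucrose gradient to look for loss of the large subunit. The small subunit may fall with it.

Alongside that, re-express the wild-type gene or correct the variant. Recovery of NDUFB8, galactose growth and any loss of COX4 or complex IV activity would tie the phenotype to the variant, even if MT-CO2 never moves, and reviewers will expect this control. Failure to rescue despite good expression would be a real reason to question the clones.

I'd propose these few weeks of work to your PI before committing another six months. If the child's fibroblasts are available, include them, since normal complex IV activity and subunits there would strongly support a tissue difference. A new model is worthwhile mainly if your question is why muscle is so vulnerable. In that case, use iPSC-derived muscle with an isogenic control, as another proliferating line could give you the same result again.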